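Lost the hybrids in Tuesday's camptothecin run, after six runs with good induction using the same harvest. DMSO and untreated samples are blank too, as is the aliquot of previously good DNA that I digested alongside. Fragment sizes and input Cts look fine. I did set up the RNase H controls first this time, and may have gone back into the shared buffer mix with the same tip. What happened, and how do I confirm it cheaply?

You most likely carried RNase H into the shared buffer on that tip, digesting the hybrids in every tube. Losing the previously good DNA puts the fault after harvest, and RNase H would leave fragment sizes and input Cts unchanged. The other candidate is a failed IP, from bad antibody, beads or binding buffer.

To tell them apart, digest more good DNA with fresh reagents, split it three ways, and run DRIP-qPCR at one positive and one negative locus:

1. Incubate one portion in fresh buffer without RNase H.

2. Incubate another in Tuesday's mix, if any remains, for your usual time at 37°C.

3. Treat the last with RNase H in fresh buffer to define background.

Signal only in the first confirms that the mix is responsible. If all three are blank, repeat with a new S9.6 aliquot, beads and binding buffer. If the first two both work, Tuesday was probably a one-off IP error. With no old mix left, recovery in fresh buffer is enough to carry on.

Discard the mix after testing, along with any stock that tip could have touched. Undigested DNA from Tuesday should still be good, so you may not need another harvest. In future, aliquot all the buffer and cap the samples before opening the RNase H.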